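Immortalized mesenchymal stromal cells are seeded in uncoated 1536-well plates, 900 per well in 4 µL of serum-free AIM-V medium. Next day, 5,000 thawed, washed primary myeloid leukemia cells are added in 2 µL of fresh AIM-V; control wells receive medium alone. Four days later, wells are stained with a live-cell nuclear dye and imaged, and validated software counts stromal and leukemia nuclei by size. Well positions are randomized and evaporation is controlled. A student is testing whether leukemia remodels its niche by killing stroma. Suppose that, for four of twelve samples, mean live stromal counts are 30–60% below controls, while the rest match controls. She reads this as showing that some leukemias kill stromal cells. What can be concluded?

Randomized positions and controlled evaporation make a plate artefact unlikely, and controls receive the same volume of fresh medium. Validated software addresses confusion between the two cell types. Provided replicate wells agree, a 30–60% deficit is credible, and the eight unaffected samples show that adding leukemia cells does not inevitably produce it.

The harder question is whether fewer cells means that cells died. The comparison is with controls at day four, and immortalized stroma can keep dividing. If controls grew from 900 to 1,800 cells while cocultures reached only 900 to 1,260, the deficit would be 30–50% without a single death. Serum-free medium may slow growth, but nothing stated shows that it stops it, and little more than one doubling would cover the whole range. Leukemia cells at nearly a million per millilitre could restrain growth through secreted factors or nutrient use, to an extent that varies by sample.

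Attachment is another concern. On uncoated plastic without serum, stroma has little adhesive support, so proteases or other products from some samples could make living cells round up, clump or lift out of the imaging plane. Alternatively, those samples might withdraw or consume something the stroma needs to remain attached. A starting count would help identify net loss, but even a fall below it would not separate detachment from killing. The live nuclear stain records only the cells that remain countable.

The supported conclusion is that four samples reduce the number of detectable live stromal cells under these conditions, and killing remains one possible explanation. Before claiming it, she should repeat those four, alongside unaffected samples and medium controls, with time-lapse imaging and a death indicator from the moment of addition. The claim would be justified if stromal cells die in excess while still attached.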